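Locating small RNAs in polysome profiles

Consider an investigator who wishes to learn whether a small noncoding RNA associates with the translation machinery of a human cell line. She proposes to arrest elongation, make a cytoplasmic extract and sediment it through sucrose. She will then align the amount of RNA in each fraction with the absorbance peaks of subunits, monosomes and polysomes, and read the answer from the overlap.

If the RNA overlaps the ribosomal peaks, the native preparation should be kept. A lack of overlap is inconclusive, because an RNA that associates with ribosomes can nevertheless form a single light peak. Formaldehyde can restore comigration, with retention rising up to 2%, considerably above customary concentrations. How widely this applies among RNAs is unknown, so each target is tested at 0, 0.5, 1 and 2%. Where a series is impractical, 2% is the starting point.

For each condition, two 80% confluent 15 cm dishes receive cycloheximide (100 µg/mL, 5 minutes), which remains present throughout. They are rocked with methanol-free formaldehyde in serum-free medium (10 minutes, room temperature), brought to 100 mM glycine and rinsed twice in cold PBS. Cells are suspended in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl, plus DTT and protease and RNase inhibitors. After addition of 0.5% each of Triton X-100 and deoxycholate, they are sonicated on ice (microtip, about 30% output, five 10-second bursts).

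The extract is cleared at top speed for 10 minutes, passed through a 0.45 µm filter and layered over 10–50% sucrose containing 20 mM HEPES pH 7.6, 100 mM KCl, 5 mM MgCl₂ and inhibitors. Centrifugation takes 2.5 hours at 32,000 rpm in an SW32 rotor. Before RNA purification, 400 µL portions are shaken with 0.4 mg proteinase K and 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, for one hour at 42°C and one at 55°C.

Dose selection matters most. The right dose is the lowest that lyses well and nearly maximizes the target's share at 40S or heavier, with broadened peaks accepted. An unrelated, similarly abundant cytoplasmic small RNA should stay behind. Parallel movement suggests bystander capture and requires a lower dose, while no movement of either supports no claim.

A selective shift is reported as comigration. To establish association, the investigator then isolates aptamer-tagged RNA from unfixed cells and blots for ribosomal proteins, using the aptamer alone for comparison.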